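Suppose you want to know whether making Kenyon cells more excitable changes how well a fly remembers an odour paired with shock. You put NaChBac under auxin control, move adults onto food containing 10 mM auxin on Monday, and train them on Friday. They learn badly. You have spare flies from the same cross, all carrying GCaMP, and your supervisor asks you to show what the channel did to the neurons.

Most of you would image the axonal lobes first, since that is where the output leaves. You could well see normal responses and conclude that the cells still fire happily. Yet by Friday, calcium in the axons and dendrites can have recovered while spiking remains nearly abolished. We think slow depolarisations still open calcium channels and local compensation boosts the influx, although that mechanism is inferred.

So count spikes, and count them on Friday, when the flies would be learning. Patch cell bodies in living flies, about ten cells per group, with controls that ate the same auxin but lack NaChBac. In current clamp, hold near −60 mV. Give one-second steps from −40 to +100 pA, 10 pA apart, and adjust the range so controls fire dependably.

Plot spike rate against current, then compare peak rate and input resistance. Look at the traces yourself, because somatic spikes are tiny. Those impressive plateaus lasting over 100 ms must be scored separately.

Now establish that the channel works. In voltage clamp, step from −100 mV to levels up to +30 mV. Run a 50 ms moving median, subtract the current in the last 100 ms, and find the inward peak in the first 100 ms. Expect a few hundred picoamps, against almost nothing in controls. Recordings below 0.8 GΩ can mask it, so analyse both with and without them.

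For supporting evidence, or if you cannot patch, image odour responses in the somata. Average ΔF/F over all of them, unresponsive cells included, with no threshold.

More spikes for a given current means you succeeded. Fewer means suppression, and unchanged input resistance argues against blaming leaky recordings. You then cannot attribute the poor memory to hyperexcitability. Testing on Wednesday will not rescue matters, because firing is already suppressed by then. NaChBac does excite certain other neurons, but here you would need another tool, checked just as carefully.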